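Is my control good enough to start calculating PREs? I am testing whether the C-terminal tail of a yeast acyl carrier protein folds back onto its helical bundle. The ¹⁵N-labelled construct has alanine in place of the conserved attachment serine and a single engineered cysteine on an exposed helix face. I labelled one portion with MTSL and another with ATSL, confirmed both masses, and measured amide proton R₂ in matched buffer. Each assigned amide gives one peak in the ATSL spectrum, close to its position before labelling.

Yes, go ahead with the ATSL data. The time to worry about that analogue is when it rides on a flexible phosphopantetheine arm. There, a slightly different head group can make the arm settle into two long-lived states, so that key reference peaks split and intensity ratios become inflated. The remedy in that case is to reduce the MTSL sample itself with ascorbate.

Your construct lacks the attachment serine, so it has no arm. The label sits on an ordinary surface cysteine, where ATSL is a standard reference, and your single, barely shifted peaks are what a sound control should give.

For each residue, calculate Γ₂ = R₂(MTSL) − R₂(ATSL), and combine the two fitting errors in quadrature. Plot the values along the sequence and look for tail residues that stand clearly above the baseline. Expect strong effects around the labelled cysteine whatever the tail does. If a tail peak vanishes with MTSL, report that it comes within roughly 10 Å of the label at least transiently, without assigning it a fixed distance.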